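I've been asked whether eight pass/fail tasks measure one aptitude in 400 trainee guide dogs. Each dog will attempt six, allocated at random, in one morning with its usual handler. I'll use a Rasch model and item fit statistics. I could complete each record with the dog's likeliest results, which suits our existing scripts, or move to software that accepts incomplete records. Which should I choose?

I needn't worry about handlers sparing weak dogs the hard tasks, since allocation is random. But the first route would have me assess a model of chance using entries with no chance left in them. Always picking the favourite makes outcomes more regular than the model allows, and that can register as misfit.

A dog with slightly better than even odds would always pass. In five-item questionnaires, such filling makes Q1 reject true Rasch models much of the time, and refitting doesn't rescue them. With eight tasks and different statistics I can only suspect the same, but it could cost us useful tasks.

I'll take the second route and fit only the attempted tasks by marginal maximum likelihood. Before dropping any, I'll simulate dogs from that fit, hide two results each, and compare both routes with the undeleted data. Excess flags after filling would confirm the suspicion. If the scripts must have full records, I'll draw each missing pass with its fitted probability.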